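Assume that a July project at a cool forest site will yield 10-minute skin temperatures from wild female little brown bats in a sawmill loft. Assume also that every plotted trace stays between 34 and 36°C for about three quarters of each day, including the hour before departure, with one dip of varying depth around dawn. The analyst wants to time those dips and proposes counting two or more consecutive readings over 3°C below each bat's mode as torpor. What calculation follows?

A bat holding her normal temperature produces many similar readings, while cooling and rewarming spread readings over a wide range. The mode estimates normal temperature whenever the warm readings form the tallest peak.

That condition fails in some wild female little brown bats at a cool site, whose skin stays cold for days. Others remain cold until departure, which spoils the departure reading as a reference. Either way, the cutoff falls and cold time is scored as normal.

In the traces described, three quarters of the readings occupy a narrow band from 34 to 36°C, and the rest are spread through the dips. The mode therefore lies in that band. So does the departure reading, and so does the 80th percentile, since the cooler readings fill only the bottom quarter. All three are on the warm plateau.

Thus the cutoff C = mode − 3°C lies between 31 and 33°C. Count the readings belonging to runs of two or more below C and multiply by 10 to obtain minutes. Score the bats by the usual method, exactly as proposed.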